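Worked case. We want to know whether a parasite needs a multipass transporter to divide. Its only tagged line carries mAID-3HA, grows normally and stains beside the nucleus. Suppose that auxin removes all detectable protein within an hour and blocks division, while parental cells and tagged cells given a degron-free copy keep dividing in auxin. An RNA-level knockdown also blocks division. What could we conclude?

Poisoning by auxin is excluded, since treated parental cells divide.

A fusion is representing the native protein, however, and appendages can change behaviour without harming growth. Tagged spindle motors in fission yeast can support normal growth yet give abnormal meiotic spindles. Likewise, mAID-3HA can strand most of a transporter in the wrong compartment in healthy cells, which is why naming its organelle calls for a separate small-epitope knock-in.

To mislead us, that displacement would have to enter our argument, and we are asking only about necessity. Wherever the fusion sits, cells divide with it, stop without it and are rescued by a degron-free copy. Conclude that division requires the transporter under these conditions, and report the result without building another line.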